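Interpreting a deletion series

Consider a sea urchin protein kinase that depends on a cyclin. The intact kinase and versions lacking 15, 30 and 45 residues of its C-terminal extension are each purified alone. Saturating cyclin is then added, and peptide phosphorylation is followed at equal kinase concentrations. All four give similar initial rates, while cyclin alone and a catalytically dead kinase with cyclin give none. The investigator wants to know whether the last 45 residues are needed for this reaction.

A truncated enzyme made without its partner can lose activity, apparently through aggregation, even when the deleted residues play no part in catalysis. That possibility calls for co-expression when a truncation fails after mixing. Here every truncation works after mixing, so there is no lost activity to explain.

Analyze the measurements as they stand. Subtract background, divide each initial rate by the intact kinase's rate, and report the ratios with their uncertainty. The last 45 residues are dispensable for phosphorylating this peptide in vitro, although they may have a role in cells.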